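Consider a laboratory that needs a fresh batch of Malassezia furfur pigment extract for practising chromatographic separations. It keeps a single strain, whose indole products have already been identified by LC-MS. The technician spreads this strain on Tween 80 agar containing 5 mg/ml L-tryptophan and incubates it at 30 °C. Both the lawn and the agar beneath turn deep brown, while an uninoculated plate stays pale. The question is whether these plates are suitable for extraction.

They are suitable. Tween 80 agar causes trouble when isolates are compared at 0.5 mg/ml tryptophan or less, since its carbon and sulfur supply may not bring out every strain's ability to pigment. Such comparisons belong on peptone-free mDixon or a sulfate-containing glucose medium, with pale strains checked on both. Here, however, a known producer has browned at ten times that concentration, and nobody is judging it against another strain. The medium remains serviceable for preparing metabolites. The technician should extract as usual, taking both cells and agar because each holds pigment.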